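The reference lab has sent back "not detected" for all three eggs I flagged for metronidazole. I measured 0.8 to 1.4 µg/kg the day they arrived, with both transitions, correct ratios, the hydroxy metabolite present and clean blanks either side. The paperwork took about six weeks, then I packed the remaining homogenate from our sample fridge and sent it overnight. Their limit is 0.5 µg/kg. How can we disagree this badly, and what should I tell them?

My best bet is that the residues degraded during six weeks in the fridge, so both laboratories could be right. Metronidazole and its hydroxy metabolite keep for at least a month in egg at minus 20 °C, but can fall by more than half in that time at 4 °C. A loss of roughly 40 to 65% would put yours below their limit, and their internal standards cannot correct for it. Your identification sounds good, and the metabolite argues against contamination with parent drug alone.

Loss rates vary, so check by rerunning any leftover refrigerated homogenate, alongside a portion frozen on arrival if one exists. A drop in the refrigerated material supports degradation. If it still reads near 1 µg/kg, check your calibration against an independent standard, verify the sample identities and exchange a blind spiked sample. If nothing remains, compare refrigerated and frozen portions of another positive egg over six weeks. Spiked blank egg is a fallback, but may behave differently.

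I would tell them: "We found 0.8 to 1.4 µg/kg on receipt, with both transitions, correct ratios and the hydroxy metabolite. The homogenate was then refrigerated for about six weeks before dispatch, so we suspect degradation. Could you check for traces of either compound below your limit, and tell us your recovery and the samples' condition on arrival?" Attach your chromatograms and storage records, and send any portion frozen on arrival.

Treat your findings as unconfirmed and request fresh eggs from the producer promptly, although a negative now would not disprove the earlier result. In future, freeze a sealed, light-protected confirmation portion at minus 20 °C on receipt and ship it on dry ice. Freezing later preserves only what is left.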